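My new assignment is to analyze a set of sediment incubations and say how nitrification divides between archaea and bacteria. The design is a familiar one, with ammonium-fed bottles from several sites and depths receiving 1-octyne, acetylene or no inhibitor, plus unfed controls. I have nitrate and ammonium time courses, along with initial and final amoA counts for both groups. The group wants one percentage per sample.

What does the octyne-to-control ratio actually tell me? With no growth and no effect on archaea, it equals a + f(1 − a), where a is the archaeal share and f is the surviving fraction of bacterial activity. Reading it as a means assuming f is zero. Octyne has worked well in cultures and soils, but in sediment f can be large and vary with depth, even with replenishment. I do not know how widespread that is, so every sample needs checking.

I will begin with bacterial amoA under octyne. An increase while nitrate builds up points to continued bacterial ammonia oxidation.

For those samples, I will fit all treatments together, giving each group a rate r = f × vmax × B × C/(K + C). Here vmax is the maximum per-cell rate, B cell density, C ammonium and K half-saturation. Cells grow at yield times r, minus decay. I will fix f at one without inhibitor and zero with acetylene, and estimate its bacterial octyne value per sediment. Provided nitrate and genes fit well, the integrated uninhibited rates give my percentages.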